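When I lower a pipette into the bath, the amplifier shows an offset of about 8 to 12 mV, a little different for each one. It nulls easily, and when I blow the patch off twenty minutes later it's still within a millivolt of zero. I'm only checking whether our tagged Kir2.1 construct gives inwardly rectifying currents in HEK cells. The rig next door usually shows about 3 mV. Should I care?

No. An offset of 8 to 12 mV that nulls easily is ordinary, and so is a little variation between pipettes. What matters is drift, and staying within a millivolt over twenty minutes is good. The rig next door probably just has different solutions or differently chlorided wires.

Carry on with the Kir2.1 check:

1. Null each pipette in the bath just before sealing, as you do now.
2. In whole-cell mode, with about 140 mM potassium inside and 5 mM outside, hold near −70 mV and step or ramp from −140 to +40 mV. Expect a large inward current, reversal near −85 mV and a small outward hump that shrinks with depolarization. Leave P/N leak subtraction off, because the channel is open around rest and you would subtract real current.
3. Add 100 to 300 µM barium, which should block most of the inward current, and record a few untransfected cells for comparison.

If the reversal looks 10 to 15 mV too positive with a gluconate internal, that is the liquid junction potential, which nulling doesn't correct and which won't change your conclusion. Rechloride the wires only if the offset starts wandering by several millivolts during a recording or climbing from day to day.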